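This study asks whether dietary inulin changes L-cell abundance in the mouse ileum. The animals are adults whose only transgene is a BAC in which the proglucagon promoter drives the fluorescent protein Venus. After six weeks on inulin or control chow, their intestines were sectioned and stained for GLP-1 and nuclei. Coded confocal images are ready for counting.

We will count Venus-positive, GLP-1-positive cells per thousand epithelial nuclei and compare diets with each mouse as one replicate. Scoring the lamina propria with vimentin and α-smooth muscle actin becomes necessary when BAC proglucagon-Cre is used, because that driver permanently marks hormone-negative mesenchymal cells in postnatal villi. Our animals make Venus directly from the promoter and have no Cre. Their signal reflects current expression and is not known to mark that mesenchyme. The ordinary epithelial count therefore answers the question, and we will finish it before decoding the groups.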